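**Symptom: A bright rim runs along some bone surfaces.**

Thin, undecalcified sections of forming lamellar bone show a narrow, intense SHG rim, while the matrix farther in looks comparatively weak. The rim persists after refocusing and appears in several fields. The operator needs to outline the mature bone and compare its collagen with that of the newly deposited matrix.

**Likely cause.** The rim is probably deep osteoid, and the microscope is probably fine. This unmineralized layer, around 8 µm wide but variable, can exceed mature bone in brightness with only sparse fibrils. Its collagen appears to be ordered already, and mineral may reduce the signal from bone. Calling the rim dense bone inverts the fibril ranking and moves the mineralization front outward by the rim's width.

**Remedy.** Steps 2 and 3 matter most.

1. Record rim and interior together on an unstained section. A 4 µm thickness, 910 nm excitation and 450–460 nm detection are suitable. Adjust the gain so that the rim does not saturate.

2. Acquire a backscattered electron image or calcium and phosphorus map of the section you just recorded. Even the next section is too different.

3. Align on osteocyte lacunae, never on tissue outlines, since high-energy backscatter may leave osteoid invisible. With X-ray fluorescence, iron indicates marrow and zinc tracks mineral. Provisionally assign the adjoining band with SHG and little or no mineral to deep osteoid.

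4. Turn crossed polarizers and look for birefringent bands continuing into the lamellae. Superficial osteoid has disordered fibrils and no birefringence. Goldner trichrome on neighboring sections may stain the deep layer red and fibrillar regions blue-green.

5. Compute (osteoid intensity − background)/(bone intensity − background) in nearby areas of similar lamellar orientation, expecting more than one. Use the calcium profile to separate out the mineralization gradient, about 10 µm wide.

6. Assess fibrils independently. Transmission electron microscopy should show few, or small-angle X-ray scattering should show orientation without the 67 nm reflection. A missing reflection alone is inconclusive, because mineral strengthens it.

**Limits.** Evidence is sparse, so establish the ratio in your own animals. Reimaging after decalcification can probe the unproven role of mineral. The ordering may not hold for decalcified tissue, thick specimens, woven bone or superficial osteoid, and some forming surfaces have no deep layer.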